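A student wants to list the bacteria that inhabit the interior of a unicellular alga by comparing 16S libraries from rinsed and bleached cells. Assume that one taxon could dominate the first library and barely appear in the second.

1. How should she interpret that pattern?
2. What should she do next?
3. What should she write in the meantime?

1. The usual reading is that the taxon lives only on the surface, but this can discard an endosymbiont. Bleach sharply depletes a chlamydial symbiont of Cladocopium that is partly intracellular, and hers could be another such case.

2. She should run taxon-specific fluorescence in situ hybridization on rinsed, unbleached cells, including an antisense control. Orthogonal confocal views of a few dozen positive cells let her count signals inside and on the wall.

3. She should retain it as a candidate and write, "This taxon is closely associated, either inside or tightly attached, and its location is unresolved."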